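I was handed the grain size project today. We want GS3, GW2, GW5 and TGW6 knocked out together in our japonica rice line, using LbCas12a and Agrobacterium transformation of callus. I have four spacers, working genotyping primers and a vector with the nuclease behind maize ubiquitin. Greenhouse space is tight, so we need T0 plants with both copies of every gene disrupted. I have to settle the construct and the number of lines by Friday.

The guide cassette is my biggest decision. A compact repeat-spacer array would be easiest, since Cas12a processes it. But even with its own ubiquitin promoter and a ribozyme at each end, I should expect only a minority of lines to be fully biallelic. Getting close to complete editing takes a dedicated Pol II cassette together with ribozymes around every crRNA. The reason is unsettled, so I can't argue my way into dropping either.

First, I'll add a second strong Pol II promoter just for guides. I won't run the long transcript from one U6 promoter, which can leave most sites untouched.

Second, I'll clone four hammerhead-crRNA-HDV units and join them in tandem by Golden Gate.

Third, if size becomes limiting, my fallback is one transcript carrying the nuclease and an array ending in an extra direct repeat. I'd then expect half the lines or fewer to be edited at all four genes, even counting monoallelic edits.

Fourth, I'll check that the ranking holds here. It rests on few guide sets with callus at 32 °C, and other labs' results are mixed. I'll run the compact version alongside, with identical spacers and at least 30 independent lines each. Three lines would expose only a gross failure.

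Fifth, I'll call each site wild type, monoallelic, biallelic or chimeric, confirming digests by amplicon sequencing. Designs get ranked by f, the observed fraction biallelic at all four sites.

Sixth, I'll raise at least ln(0.05)/ln(1-f) lines for a 95% chance of one complete mutant. If f turned out to be 0.6, that would round up to four.

If one gene lags, I'll suspect its guide before its position. If the target list grows much longer, I'll budget for lower rates.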